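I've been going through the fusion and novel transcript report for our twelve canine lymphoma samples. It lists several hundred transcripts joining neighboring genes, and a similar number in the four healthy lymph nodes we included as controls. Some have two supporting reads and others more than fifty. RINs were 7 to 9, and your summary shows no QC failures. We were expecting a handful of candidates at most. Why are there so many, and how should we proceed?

Most are probably ordinary read-through transcripts, in which transcription continues into the next gene and the two are spliced together. Similar numbers in healthy nodes point to normal background, and several hundred is plausible before filtering. Good RINs and QC don't screen these out, so I see no reason to resequence.

Three sources are worth separating:

- Read-through typically joins adjacent genes on the same strand, often from the penultimate exon of the first to the second exon of the next. It can be abundant, so fifty reads doesn't imply a rearrangement.
- Gaps in the dog annotation can split one gene into two, making its normal transcript look like a fusion. Check whether both partners match a single human ortholog or a single gene in a newer dog annotation.
- Mapping and assembly errors can join paralogs, repeats or overlapping genes. Look for similar partner sequences, short anchors or no reads crossing the join. Reads split between similar nearby copies can give well-supported false junctions, so if many joins have matching flanks, try screening the alignments with EASTR and reassembling, checking that real tandem gene transcripts survive.

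I'd first compare the actual junctions between groups, since similar totals could hide a few tumor-specific events. Set aside those found in controls, searching the control alignments directly because the report may omit weak calls. Then set aside same-strand neighbors within about 100 kb, unless they are strongly expressed in a tumor and absent from controls, which could indicate a small deletion.

Next, I'd run Arriba or STAR-Fusion with a dog reference, since transcript assembly alone misses distant fusions. Start with at least five independent supporting fragments, including two split reads. Prioritize distant or inverted partners, preserved reading frames, known cancer genes and expression changes at the breakpoint. Review immunoglobulin and T cell receptor loci separately, because normal rearrangement generates calls there, but keep any joined to an oncogene.

Four controls won't capture all the background, so screen the shortlist against public normal dog data too. Confirm the best five to ten by RT-PCR and Sanger sequencing, then test tumor DNA for a rearrangement. Finding no convincing fusions would also be a plausible result.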